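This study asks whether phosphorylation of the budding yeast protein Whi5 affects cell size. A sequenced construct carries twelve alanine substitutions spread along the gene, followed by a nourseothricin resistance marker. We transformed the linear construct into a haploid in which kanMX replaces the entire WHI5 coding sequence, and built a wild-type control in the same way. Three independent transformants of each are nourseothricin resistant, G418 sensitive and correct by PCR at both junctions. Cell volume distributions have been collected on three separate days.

Most people would accept the marker exchange and junction PCR, take the genotype from the sequenced construct, and compare cell sizes. We will do exactly that.

That reasoning becomes unsafe when an allele is integrated into a heterozygous deletion diploid. There, the intact chromosome offers wild-type sequence from which recombination or repair can erase some substitutions while the marker lands correctly. Our recipient is a haploid lacking the whole coding sequence, so it has no wild-type version of any of the twelve codons to copy. No search for reverted sites or move to a plasmid is called for.

The analysis has three steps.

1. Calculate the median cell volume of each culture, and divide it by the average of the control medians from that day.
2. Average these ratios across days for each transformant, treating transformants as the replicates.
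3. Report the difference between mutant and control with a confidence interval.

A narrow interval around zero will indicate that phosphorylation at these twelve sites is unnecessary for normal size in this medium, although unmapped sites could still contribute.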